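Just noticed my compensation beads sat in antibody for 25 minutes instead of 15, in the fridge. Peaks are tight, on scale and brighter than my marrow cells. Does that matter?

No, that's fine, and you can use them as they are. Capture beads bind most of the antibody they are going to bind early in the incubation, so another ten minutes in the fridge will at most make them slightly brighter. Compensation depends on the proportion of a fluorochrome's signal that spills into other detectors, and that proportion stays the same as brightness changes within the linear range.

Tight peaks that are on scale and brighter than your marrow cells are just what you want from these controls. Calculate the matrix as usual and carry on with your samples. Next time, anywhere from 15 to 30 minutes is reasonable, so you can stain the beads alongside the cells if that's more convenient.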